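Cysteine modification is meant to show what happens when one site on a transporter is chemically altered. If that site faces the cytoplasm, too little reagent may cross the membrane, and binding seems only partly inhibited. Adding enough detergent reveals the full effect. My general note is that a weak response may measure access more than potency.

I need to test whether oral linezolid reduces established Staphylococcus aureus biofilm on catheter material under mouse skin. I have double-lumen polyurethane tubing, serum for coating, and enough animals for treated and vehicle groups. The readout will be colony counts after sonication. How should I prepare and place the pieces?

Part of my target would also lie behind a wall, where an outside agent tends to underperform. Linezolid corresponds to the reagent, and luminal biofilm to the hidden cysteine. Without blood flow, implanted lumens clog with tissue and immune cells, probably excluding drug. Linezolid might get in anyway, but if it didn't, I would wrongly record it as inactive.

My way in has to be a blade. I'll cut 1 cm pieces and split them lengthwise before inoculation, confirming that both channels are exposed. Each will go in with its opened side down, touching the underlying tissue. A small vancomycin-versus-vehicle pilot should show whether the preparation can detect an active drug.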